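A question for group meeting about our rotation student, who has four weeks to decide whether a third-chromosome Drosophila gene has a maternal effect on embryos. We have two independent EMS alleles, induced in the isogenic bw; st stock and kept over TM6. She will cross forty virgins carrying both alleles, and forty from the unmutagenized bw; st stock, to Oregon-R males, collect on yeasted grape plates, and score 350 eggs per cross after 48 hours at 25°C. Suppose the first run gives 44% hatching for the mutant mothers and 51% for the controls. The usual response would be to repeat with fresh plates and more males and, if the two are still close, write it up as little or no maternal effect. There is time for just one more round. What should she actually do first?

The gap is seven percentage points, with a binomial standard error of nearly four, even before allowing for variation among mothers. What troubles me more is that healthy controls typically hatch at around 90%. Roughly forty points of unexplained failure dwarf the effect she is trying to measure.

Timing cannot explain it, since hatching takes about a day at 25°C and she waited two. Balancer lethality cannot either, because neither set of mothers should carry TM6. Wild-type fathers also cover ordinary recessive zygotic lethals. Poor mating or bad plates remain possible, and a repeat might fix those. But both sets of mothers derive from one isogenic stock, which could itself lay many unfertilised or inviable eggs. More males would probably leave that untouched.

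Does a shared loss matter? If it acts independently, 44 divided by 51 gives 86% relative survival, which argues against a fully penetrant maternal lethal but allows anything from no effect to about a quarter dying. That also assumes equal fertilisation, which nobody has measured. If only half the control eggs were fertilised but 90% of the mutant eggs were, the same counts would conceal the death of half the mutant embryos. I have no reason to predict that, but another hatch count could not exclude it.

Staining takes a day or two, against about two weeks to breed new mothers, so she can afford to diagnose the problem. She should first fix timed collections from both existing crosses and stain with DAPI to separate eggs that never start development from embryos that arrest. Alongside, she should test Oregon-R females with the same males and plates. If those also hatch poorly, she fixes the conditions for the last round. If they hatch well, she uses it on outcrossed mothers, comparing each allele and the parental chromosome over a deficiency. I suspect the stock, and I am confident that a negative write-up is premature.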